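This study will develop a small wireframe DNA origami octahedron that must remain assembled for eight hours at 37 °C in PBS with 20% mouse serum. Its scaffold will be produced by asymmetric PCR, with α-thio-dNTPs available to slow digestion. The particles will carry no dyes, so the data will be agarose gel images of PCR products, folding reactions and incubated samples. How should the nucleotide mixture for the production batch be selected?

**Basis for selection.** We will select on folding and survival. PCR yield will be recorded only for planning quantities, because small wireframes made with 35% or more analogue can assemble less efficiently and survive serum less well than those made with 20%, while scaffold is still being synthesised.

Our starting candidate will be 20%. In a small bipyramid monitored by FRET, that level can roughly double the intact fraction after ten hours in diluted mouse serum. The gain and the best level may differ for our octahedron.

**Preparation.** We will replace 0%, 20% or 35% of each dNTP with its α-thio analogue, holding the total at 200 µM. Each 50 µL reaction will contain template, 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄ and 1.25 U AccuStart Taq HiFi. Equal amounts of gel-purified scaffold will be annealed overnight with a tenfold staple excess in TAE with 12 mM MgCl₂.

**Folding.** We will compare the share of material in the folded band, noting smears and aggregates. Atomic force microscopy will confirm the shape if it is available.

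**Survival.** Three replicates of each preparation will be incubated in the serum mixture and three in matched nuclease-free buffer. The intact fraction will be the folded-band intensity at eight hours divided by its intensity at time zero in the same medium, with equal loading. We will report each value and its ratio to the unmodified control. Loss in buffer will indicate instability that does not require nucleases.

**Decision.** If unmodified particles already last long enough, we will use them. If 20% misfolds or comes apart in buffer, we will try about 15% or adjust the magnesium and annealing. If no level protects sufficiently, we will test a coating, crosslinking or protected staples. In all other cases, production will use 20%, unless 35% both folds well and survives longer.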